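Dear colleague,

It is easy to reject a perfectly good protease cleavage site. Trypsin is switched on when a leading segment is cut from its precursor. Replace that segment with a site for another protease, and both yield and activity fall. The new site gets the blame, although the discarded segment may have been contributing something, such as help with folding.

Geneticists face something similar when they delete noncoding DNA and a nearby gene changes its expression. They seem to have found a regulator. But the deletion can also remove transcription stop signals, letting RNAs run on into the neighbour, which possibly explains the change. In both cases, an edit made for one purpose may do two things. Now to your plan.

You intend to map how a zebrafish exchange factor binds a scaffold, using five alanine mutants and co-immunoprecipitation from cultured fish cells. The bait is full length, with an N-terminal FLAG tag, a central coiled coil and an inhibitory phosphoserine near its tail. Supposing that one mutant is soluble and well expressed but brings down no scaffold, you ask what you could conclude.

You too would be crediting a whole defect to the one thing you meant to remove. A protein's functions depend on shared parts, so a single change can upset several. Your alanine corresponds to the swapped segment or deleted DNA, and its unintended casualty could be control of the inhibitory site. If so, a dispensable residue would look essential, and your expression controls would give no warning.

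An alanine can abolish binding by raising phosphorylation far away. In human GEF-H1, S399A increases inhibitory phosphorylation at S886 and loses the partner IKKε, yet binds again once S886 is also alanine. For your protein this is only a suspicion, so test it. Make wild type and all five mutants with the inhibitory serine both intact and changed to alanine, twelve constructs altogether. Blot the precipitates for bait, scaffold and that phosphoserine, and divide by bait. Compare singles with wild type, and doubles with the inhibitory-site mutant. Raised phosphorylation with recovery in the double probably means regulation. Only loss on both backgrounds would support a contact, and you would still need to exclude misfolding.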